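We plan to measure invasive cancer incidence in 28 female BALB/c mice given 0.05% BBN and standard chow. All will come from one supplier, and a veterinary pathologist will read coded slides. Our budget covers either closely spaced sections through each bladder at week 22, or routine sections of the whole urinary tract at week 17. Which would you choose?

The usual worry is biased calls of invasion, which your pathologist and coded slides already address. The larger gamble is spending everything on the place and time at which disease appears in other hosts. Neither is guaranteed across strains and sexes, and finer sampling cannot recover a lesion from an organ that was never collected.

Here the exhaustive bladder search would badly understate cancer incidence, and waiting until week 22 would lose more mice to apparent toxicity.

Take the whole tract at week 17. BALB/c females on this regimen have an unexplained tendency to develop carcinoma of the renal pelvis or ureter. On the limited evidence available, expect it in about 85–90% of evaluable mice by weeks 17–20, with bladder cancer in under 20%. It is also the first diagnosis to consider when one loses weight or dies, which may happen well before your endpoint.

Begin weighing and checking for hunching and hematuria in the first month. Keep the chow unchanged, since diet influences the site. Submit both kidneys, both entire ureters and the bladder, even from mice found dead, and ask for sections of normal-looking pelves and ureters too, with incidence reported for each site.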